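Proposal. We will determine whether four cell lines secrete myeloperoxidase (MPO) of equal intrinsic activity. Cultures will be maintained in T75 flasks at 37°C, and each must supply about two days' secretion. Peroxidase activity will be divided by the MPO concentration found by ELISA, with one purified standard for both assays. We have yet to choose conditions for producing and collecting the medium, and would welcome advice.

Review. Most readers will object that the lines secrete different amounts, but dividing by antigen allows for that.

I am more concerned that the analyte accumulates unprotected. Anything left in chemically active surroundings can be converted before it is measured, and more so the longer it stays. Chitin fragments applied to roots, for instance, are cut up by the roots' own enzymes, so the tissue receives less than the nominal dose.

In these flasks, hydrogen peroxide from the cells and from illuminated medium will irreversibly inactivate MPO. Activity will fall while antigen remains, unevenly enough to reverse the ranking of lines. Gentle handling afterwards cannot undo it.

Please include catalase from the start of conditioning, in complete medium shielded from light and replaced every 24 hours. Begin near 0.5 µM, and adopt one dose that lies on the plateau for all four lines. Collect into 50 nM catalase and 1 mM PMSF, clarify, and store at −80°C. Residual catalase would suppress the activity signal, so capture MPO on plates coated with 2 µg/mL polyclonal antibody and wash before adding the substrate, TMB.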